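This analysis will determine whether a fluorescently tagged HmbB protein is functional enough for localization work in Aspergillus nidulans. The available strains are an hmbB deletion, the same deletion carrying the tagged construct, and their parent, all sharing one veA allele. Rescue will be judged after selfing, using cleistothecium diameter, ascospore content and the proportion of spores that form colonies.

The primary comparison will use unsealed 9 cm dishes containing 40–45 mL of complete agar. There the deletion alone can form some normal-sized cleistothecia, so size will not establish rescue. Taped or ordinary unsealed plates exaggerate its defect, giving tiny, nearly empty bodies. Both will be included as checks because the supporting evidence is limited.

Perimeter bodies, where normal size occurs, will be scored separately at two, four and six weeks. Week four will be the main endpoint, because the deletion's spores accumulate slowly while losing viability. Rescue must include restored viability.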